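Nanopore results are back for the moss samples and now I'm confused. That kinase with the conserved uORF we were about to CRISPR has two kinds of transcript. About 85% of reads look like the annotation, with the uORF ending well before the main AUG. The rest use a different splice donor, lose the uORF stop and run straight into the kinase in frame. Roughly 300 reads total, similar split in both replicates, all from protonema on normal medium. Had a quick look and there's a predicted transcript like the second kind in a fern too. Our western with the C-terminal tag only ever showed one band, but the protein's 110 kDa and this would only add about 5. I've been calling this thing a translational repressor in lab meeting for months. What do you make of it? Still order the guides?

Yes, order them, but check the design first. The major transcript still carries a proper uORF, and the minor one looks like a real isoform that could encode an extended kinase. In flowering plants, real regulatory uORFs can have minority fused isoforms across distant lineages, so neither your 15% nor the fern rules out repression. Yours might do both jobs. The fern prediction only hints at conservation, and your western could easily miss a faint band 5 kDa higher.

- Removing the uORF AUG would also abolish the extension, and indels could frameshift it. Use templated edits, making one AUG mutant and one disrupting only the alternative donor, ideally synonymously.
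- Confirm the junction by RT-PCR and sequencing, then recheck splicing in the edited lines.
- Look for the longer protein by immunoprecipitation and a long 6% gel.

Say "candidate repressor" until you've compared intact and AUG-mutant reporters using the spliced major leader, normalised to mRNA.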